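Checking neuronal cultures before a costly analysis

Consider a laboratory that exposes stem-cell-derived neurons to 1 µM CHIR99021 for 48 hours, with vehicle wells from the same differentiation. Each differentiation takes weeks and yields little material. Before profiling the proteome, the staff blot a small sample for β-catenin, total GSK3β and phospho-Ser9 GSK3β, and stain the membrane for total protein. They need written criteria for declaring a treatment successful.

It seems reasonable to expect an ATP-competitive inhibitor to leave the quantity of its target unchanged. CHIR99021, however, can lower total GSK3β protein. This can happen in cultured neurons, and in SH-SY5Y cells given 10 µM for 24 hours. The most important provision in the criteria is therefore that total GSK3β need not equal the vehicle level. Without it, weeks of correctly treated material may be rejected.

Begin by assessing loading from the membrane stain or GAPDH. Total GSK3β is unsuitable for this purpose. Then evaluate each of the three targets on its own:

Fold change = (treated band/treated loading signal) ÷ (vehicle band/vehicle loading signal).

Next, establish limits using several independent differentiations at the working dose and duration, preferably with a Wnt reporter or AXIN2 induction as confirmation. Inhibiting GSK3 stabilizes β-catenin, but no single threshold suits all cultures. Choose one outside the spread of vehicle replicates, and verify that confirmed treatments meet it while vehicle-only comparisons do not.

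Declare a treatment successful when β-catenin clears this threshold and the lanes are comparably loaded. Diminished GSK3β in such a lane is consistent with drug action. General fading of all bands points instead to underloading, poor transfer or sample degradation.

Finally, document phospho-Ser9 without scoring it, because CHIR99021 inhibits the enzyme whether or not this site is phosphorylated. The customary phospho/total ratio is easily misread here. If the total dropped to two-thirds while the phospho signal held steady, the ratio would climb by half, although no phosphorylated protein had been gained. Both measurements must accompany the ratio.

The decline in GSK3β has no established magnitude or mechanism, and it may not persist at every time point. It becomes supporting evidence once it proves reproducible locally, and should not be presumed for brief treatments or other inhibitors.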